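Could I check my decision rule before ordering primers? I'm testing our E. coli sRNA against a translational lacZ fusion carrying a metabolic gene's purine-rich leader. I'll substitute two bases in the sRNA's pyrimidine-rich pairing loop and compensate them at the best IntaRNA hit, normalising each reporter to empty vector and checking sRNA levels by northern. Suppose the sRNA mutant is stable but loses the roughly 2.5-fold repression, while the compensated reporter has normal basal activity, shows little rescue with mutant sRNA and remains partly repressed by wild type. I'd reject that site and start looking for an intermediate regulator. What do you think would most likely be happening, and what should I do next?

Ordinarily, failed compensation argues against the predicted pairing, and an intermediate regulator becomes a reasonable suspect. But could these same results come from direct pairing? A pyrimidine-rich loop facing a purine-rich leader may have several places to bind, especially with G:U pairs allowed, and IntaRNA's best hit needn't be the only one used.

Suppose the loop uses two sites. Mutating the sRNA would spoil pairing at both and abolish repression. Compensating one would restore only part of the interaction, giving little rescue, particularly when the whole effect is just 2.5-fold. Wild-type sRNA would still recognise the untouched site and partly repress the compensated reporter. That accounts for every observation.

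The northern rules out loss of the mutant sRNA, and normal basal activity makes gross disruption of the reporter unlikely. Two substitutions might leave residual wild-type pairing at a single site, but then I'd expect the matched mutant pair to work better than it does, unless the loop misfolds. An intermediate remains possible, yet it predicts essentially unchanged wild-type repression after the leader mutation. If repression really is weakened, that favours a contribution from this site.

I think direct pairing at more than one site, or in alternative registers, is the most likely explanation, though I'm only moderately sure. I wouldn't reject the site or start a regulator hunt yet. I'd scan the whole leader and the included coding sequence for other matches to the loop, then order primers to compensate the best additional site both alone and together with the first, preserving the ribosome binding site. Testing those reporters against both sRNAs should be decisive if the double mutant escapes wild-type repression and regains repression by the mutant sRNA.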